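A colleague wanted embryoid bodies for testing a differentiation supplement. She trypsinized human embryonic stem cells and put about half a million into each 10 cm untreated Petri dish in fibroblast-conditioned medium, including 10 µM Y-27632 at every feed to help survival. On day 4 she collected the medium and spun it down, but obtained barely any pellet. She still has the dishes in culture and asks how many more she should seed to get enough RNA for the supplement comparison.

Change the culture conditions before scaling up, and first focus on the floor of the existing dishes. The missing cells are probably attached there, compact and mostly separate.

Her harvest assumed that Y-27632 only improves survival and that untreated plastic keeps cells afloat. Sustained ROCK inhibition also weakens myosin II-dependent junctions, and in conditioned medium it lets sparse human ES cells attach to this plastic and self-renew. More dishes would mainly yield more undifferentiated cells, making a poor basis for her comparison. This behavior is documented by only one laboratory, so she should check by rinsing a dish and staining for Oct3/4 and Nanog.

For embryoid bodies, she should seed about ten million cells per 10 cm untreated dish in unconditioned medium without inhibitor. Surface and medium need choosing together: at 10 µM, cells in mTeSR fail to attach to this plastic, while cells in conditioned medium on Matrigel remain in colonies. Once she sees floating aggregates, she can divide the RNA required by the yield from one pilot dish and round up.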